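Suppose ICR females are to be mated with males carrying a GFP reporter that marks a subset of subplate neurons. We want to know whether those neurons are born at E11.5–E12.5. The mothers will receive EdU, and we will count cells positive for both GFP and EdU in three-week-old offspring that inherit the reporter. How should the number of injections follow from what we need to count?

Give four intraperitoneal injections of 15 mg/kg, six hours apart, which yields surviving offspring. The reasoning follows from how a countable cell arises:

Double-positive cells = pups born × fraction inheriting GFP × fraction surviving × GFP cells per pup × fraction labeled.

Injecting more often targets the last factor, but survival multiplies everything. In ICR dams, four-hourly injections at E10.5–E11.5 leave survival above half. Frequent injections a day later, probably equally spaced, drive it almost to zero through stillbirth and abandonment. Even perfect labeling cannot rescue that product, so protect survival and stop at four.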